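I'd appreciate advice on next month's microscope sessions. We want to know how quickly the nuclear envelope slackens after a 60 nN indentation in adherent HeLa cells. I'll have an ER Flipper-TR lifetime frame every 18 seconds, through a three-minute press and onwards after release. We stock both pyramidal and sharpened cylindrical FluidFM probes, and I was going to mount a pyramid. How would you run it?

At that force, envelope lifetime climbs above its pressed value just after a pyramid comes away, so release won't mark the start of slackening. Sharpened cylinders leave it level or slightly lower. Their drawback is that they distort the nucleus more and puncture at lower force, so don't presume the envelope stays sealed.

Mount the cylinder, and keep press time and retraction speed constant. In your first cells, subtract the last pressed frame's lifetime from the first released frame's. Provided there is no increase beyond the noise and trend during pressing, time recovery from release.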